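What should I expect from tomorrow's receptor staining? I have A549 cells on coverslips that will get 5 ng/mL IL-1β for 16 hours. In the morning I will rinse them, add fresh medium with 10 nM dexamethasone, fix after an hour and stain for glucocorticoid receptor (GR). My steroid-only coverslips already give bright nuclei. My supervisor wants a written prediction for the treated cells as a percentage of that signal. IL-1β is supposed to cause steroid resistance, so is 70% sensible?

**Best answer:** For that protocol, write down roughly 100%. A value near 70% applies when cells get IL-1β overnight and still have it during the steroid hour. Your rinse takes it away. Inhibition appears to need both prior exposure and ongoing signaling, so sixteen hours of preparation can leave no detectable deficit an hour after washout. The modest overnight drop in cytoplasmic GR won't reliably carry the effect through.

If you want resistance, put 5 ng/mL IL-1β in the dexamethasone medium too. Better still, run four steroid-treated arms, giving cytokine in neither phase, overnight only, during the challenge only, or in both. Rinse them identically, and include vehicle and cytokine-only controls. Calculate 100 × each arm's nuclear intensity / steroid-only nuclear intensity. I would expect the first three near 100% and the last near 70%.

Those expectations rest on limited evidence from one cell line, and a small decrease after washout remains possible. Repeat on separate days, and interpret an unchanged washout arm only alongside a continuous arm that shows inhibition.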